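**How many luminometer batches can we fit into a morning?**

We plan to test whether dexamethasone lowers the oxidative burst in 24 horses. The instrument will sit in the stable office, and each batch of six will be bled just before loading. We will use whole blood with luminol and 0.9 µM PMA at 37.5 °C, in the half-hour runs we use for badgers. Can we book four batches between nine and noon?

**Best answer**

Blood ageing in the queue is the obvious concern, but bleeding each batch just before loading takes care of it.

The weak point is that your whole timetable rests on a duration inherited from a different subject. A test timed for prompt responders catches tardy ones unready, and makes them look less able than they are. In certain mutant mice, the uterus becomes receptive about a day late. An implantation signal given on the normal day fails, although the same signal works a day afterwards.

Here the badgers have set the clock for the horses. Each slot would close with the light still increasing, so you would understate the response and could not tell whether dexamethasone had reduced it or postponed it. Bleeding more horses would not repair that.

Badger blood peaks about 10–15 minutes after stimulation, whereas horse blood in your conditions takes about 50–60. The delay is unexplained and not widely replicated. Allow at least 90 minutes per batch, reading at 5-minute intervals. Four batches therefore need six hours plus handling, so book two sessions of about four hours each and put treated and untreated horses in every batch. Before fixing the dates, check that a few curves from each group are falling by the end, and enlarge the slots if they aren't.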